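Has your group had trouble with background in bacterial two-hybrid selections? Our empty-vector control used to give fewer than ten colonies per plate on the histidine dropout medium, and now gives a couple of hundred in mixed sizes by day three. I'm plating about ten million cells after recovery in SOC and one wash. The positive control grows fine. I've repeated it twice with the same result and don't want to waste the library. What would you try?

My first bet is weakened selection, from old or underdosed 3-AT or a changed batch of medium, with histidine carried over from SOC a close second. I don't have a lab of my own, but mixed colony sizes by day three fit leaky growth, and one wash leaves little margin at that density.

Make fresh plates with fresh 3-AT, assuming yours is the usual HIS3 reporter, adding it once the agar has cooled to about 50 to 55 °C. Check that the dropout supplement is the right one and that the antibiotics and IPTG match your earlier recipe. After SOC recovery, wash twice in histidine-free minimal medium, shake in that medium for about two hours at 37 °C to use up stored histidine, and wash again before plating.

To find the cause, split one empty-vector transformation between your current handling and the longer procedure, and plate each on old and new plates. Improvement on new plates implicates the medium, while improvement with washing implicates carryover. Include a plate with a million cells, since a drop much greater than tenfold suggests density-dependent feeding, which spreading over more plates will fix.

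Also restreak about ten background colonies on fresh selective plates. Leaky survivors should fail. If they grow well, suspect reporter mutants in your competent cells or positive-control plasmid in a vector prep, especially if either batch is new. PCR across the inserts will reveal a stray plasmid, in which case reprep from a verified colony. If the vectors really are empty, make new competent cells from a few single colonies of the original stock and keep the batch with the lowest background.

If background persists, try your usual 3-AT concentration alongside two and four times as much. Choose the lowest that restores fewer than ten colonies while retaining a known interactor, ideally a weak one, since a strong positive can hide overly harsh selection. Then use that same batch of plates and cells for the library.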